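Fluorescence polarization assays find inhibitors by watching them displace a dye-labelled peptide from a protein. Yet adding the dye can make a soluble peptide insoluble, even when it sits away from the binding motif. The reason is unknown.

Fluorescent protein tags are meant to show where a protein goes. Yet an overproduced mutant kinase can pile up at ciliary tips with a green tag and not with a red one, possibly because the green tag self-associates. In both cases, something added only for detection changes the behaviour being observed.

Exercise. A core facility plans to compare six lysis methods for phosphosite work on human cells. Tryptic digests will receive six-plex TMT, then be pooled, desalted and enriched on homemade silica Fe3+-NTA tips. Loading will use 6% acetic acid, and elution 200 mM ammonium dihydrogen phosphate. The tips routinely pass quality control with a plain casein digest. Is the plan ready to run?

Solution. Not yet. The quality control uses unmodified molecules to vouch for modified ones, although a label can change physical behaviour without touching the binding group. TMT matches the dye and the green tag, while retention on iron matches solubility and location. The mechanisms need not be alike. Here the change is towards loss, so scarce sites could vanish from all six methods.

TMT-labelled phosphopeptides tend to flow through Fe3+-NTA in 6% acetic acid, even when unlabelled ones bind well. Equilibrate the tip and dissolve the pool in 0.5% acetic acid, about pH 3, without acetonitrile. After binding, wash with 1% trifluoroacetic acid in 80% acetonitrile, then with loading buffer. For quality control, measure recovery using TMT-labelled standards added before and after enrichment.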